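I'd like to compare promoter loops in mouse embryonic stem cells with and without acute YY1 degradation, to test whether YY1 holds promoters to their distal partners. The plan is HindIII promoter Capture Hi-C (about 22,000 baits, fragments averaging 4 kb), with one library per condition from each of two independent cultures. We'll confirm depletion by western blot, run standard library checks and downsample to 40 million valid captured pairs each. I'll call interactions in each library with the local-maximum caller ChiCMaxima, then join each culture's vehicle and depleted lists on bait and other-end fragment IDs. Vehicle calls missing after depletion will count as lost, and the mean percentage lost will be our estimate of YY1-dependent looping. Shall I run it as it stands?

Your estimate depends on an unchanged loop being called at the same fragment in both libraries. The western will establish depletion, the library checks will catch failed preparations, and downsampling removes unequal depth. None of those tells you how repeatable a call is.

Forty million pairs over 22,000 baits gives about 1,800 pairs per bait on average. There are roughly 500 fragments within a megabase on either side, and the nearest take a large share, so many distal fragments will have only a handful of reads. ChiCMaxima finds local maxima in a smoothed version of that profile. This works for locating a region of contact, where being one fragment off hardly matters. Your join, however, needs the exact summit to recur, and sampling noise can easily move it to a neighbouring fragment. An intact loop would then count as lost, as would a weak one that slipped below the calling threshold.

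I would therefore expect substantial apparent loss even if YY1 did nothing, and averaging two cultures would preserve that bias. Results on how often replicate calls miss each other do differ between labs, so the size of that loss is uncertain. Allowing nearby matches would help with shifting summits, but would still leave the threshold dropouts.

So keep the experiment, but change the analysis before you run it. Use calls from all four libraries to define one common set of contact windows, merging summits for each bait within a few fragments. Count reads in those same windows in every library, normalise for bait coverage, and estimate depleted-to-vehicle changes paired by culture. Apply the same comparison to your two vehicle libraries to gauge how much apparent weakening occurs without depletion. Then report as YY1-dependent the contacts that weaken in both cultures beyond that background.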